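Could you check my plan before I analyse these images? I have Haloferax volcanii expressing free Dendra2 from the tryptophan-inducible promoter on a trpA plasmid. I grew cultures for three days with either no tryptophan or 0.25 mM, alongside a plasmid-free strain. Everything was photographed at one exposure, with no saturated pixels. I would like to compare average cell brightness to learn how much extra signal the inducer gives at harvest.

Go ahead with that comparison. Stationary cultures become awkward to interpret when they express a stable, polymerizing fusion. Leaked protein then gathers into dim spots, continuous induction produces bright probable aggregates, and counting cells with foci hides the difference. Your Dendra2 has no assembling partner and should remain diffuse, so you need neither spot scoring nor a regrowth test for aggregates.

Outline the cells, subtract background from each mean pixel value, and plot the intensities logarithmically beside the plasmid-free control. The difference between induced and uninduced cultures is the extra signal you want.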